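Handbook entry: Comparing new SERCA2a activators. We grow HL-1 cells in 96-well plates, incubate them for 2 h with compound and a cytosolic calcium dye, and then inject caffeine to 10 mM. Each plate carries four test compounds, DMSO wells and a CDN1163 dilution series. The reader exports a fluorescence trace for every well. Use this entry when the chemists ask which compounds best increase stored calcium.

CDN1163 raises the peak but can also stretch half-decay from seconds to nearly a minute, possibly by slowing Na⁺/Ca²⁺ exchange. Evidence is limited, so check your own traces.

1. Record for two to three minutes to capture slow recovery.
2. Score ΔF (peak minus baseline) as a percentage of mean same-plate DMSO ΔF. CDN1163's peak may be inflated, so calling it 100% could undervalue cleaner compounds.
3. Time every well's fall from peak to baseline + ΔF/2. Exclude markedly slowed doses from ranking, because SERCA activation need not slow this decay.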